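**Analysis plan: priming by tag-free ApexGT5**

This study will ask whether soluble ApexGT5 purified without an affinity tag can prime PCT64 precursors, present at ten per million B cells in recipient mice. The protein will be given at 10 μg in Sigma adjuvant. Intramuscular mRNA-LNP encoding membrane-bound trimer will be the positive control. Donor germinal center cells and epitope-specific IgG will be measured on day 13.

The natural first choice would be to inject the protein into muscle too and compare draining nodes. We will not base our conclusion on that comparison, because active ApexGT5 scarcely primes under those conditions, whereas the same amount primes intraperitoneally.

The primary group will therefore receive 200 μL intraperitoneally, made from 10 μg of trimer in 100 μL of PBS mixed 1:1 with adjuvant for at least 25 minutes. We will conclude that it primes if splenic donor germinal center cells and specific IgG exceed those of intraperitoneal adjuvant-only controls.

A secondary group will receive the same batch and dose intramuscularly, with its own adjuvant control, since the working regimen still lacks a direct comparison with muscle delivery. Spleen and draining nodes will be sampled throughout. A difference will establish a route effect but will not identify its mechanism. Comparisons with mRNA will describe whole regimens.

If both protein groups fail, we will verify the protein and transfer and repeat at about 100 precursors per million. An intraperitoneal response alone will be sufficient to accept the preparation as active.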